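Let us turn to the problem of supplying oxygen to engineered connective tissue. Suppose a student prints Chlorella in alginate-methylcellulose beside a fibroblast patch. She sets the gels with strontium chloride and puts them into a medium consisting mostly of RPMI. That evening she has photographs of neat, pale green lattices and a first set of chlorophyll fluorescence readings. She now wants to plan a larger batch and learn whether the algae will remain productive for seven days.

Her first evening tells her very little. Another green alga, Scenedesmus, can look perfectly well after that sequence of baths and then die over the following days. What protects it is five minutes of complete immersion in its own TRIS-phosphate medium, immediately after the strontium and before the RPMI blend. A dip of a few seconds leaves most of the photosynthetic performance lost.

Does Chlorella behave likewise? We don't know. The evidence covers one Scenedesmus strain in one blended medium, and nobody has established the mechanism. That also means she cannot assume that saline would do the job.

So she should split her next batch three ways. Some lattices get the five minutes in algal medium, some go directly into the blend, and some live in algal medium throughout. On days one, four and seven, she measures steady fluorescence in the light, F, and the peak during a saturating flash, Fm′. The yield is (Fm′ − F)/Fm′. If the soaked group catches up with the algal-medium group while the direct transfers fade, those five minutes belong in her protocol.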